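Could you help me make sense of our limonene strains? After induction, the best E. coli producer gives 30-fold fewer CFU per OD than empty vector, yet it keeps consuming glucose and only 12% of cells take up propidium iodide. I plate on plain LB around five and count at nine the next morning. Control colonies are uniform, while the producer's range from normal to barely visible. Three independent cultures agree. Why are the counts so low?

My best bet is that many producer cells are alive but injured, and either recover slowly or fail on the plate. The tiny colonies suggest that 16 hours is too early to count, a bias all three cultures would share. Limonene and pathway intermediates can stop division while cells still consume glucose and exclude propidium iodide.

First, mark the colonies, keep the plates bagged at room temperature, and recount daily until every strain goes two days without new ones. Allow at least five days, though the timing with limonene is uncertain. A rising count means delayed recovery. Compare only final counts, because similar strains can recover at different speeds, and a slower one may be more viable.

In the same run, wash away inducer and limonene, then plate on LB with and without 0.1% sodium pyruvate. Better recovery with pyruvate points to oxidative injury, which is plausible because limonene forms a toxic hydroperoxide. Treat empty vector and uninduced producer alike.

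Also look under phase contrast, since filaments or clumps add OD while giving only one colony each. If you see them, normalize to microscopic counts. If cells look normal and nothing restores the final counts, most have probably lost the ability to divide, and propidium iodide is underreporting the damage.

To reduce the stress, try a 10 to 20% dodecane overlay if you aren't using one, then weaker or later induction. An inactive limonene synthase control that stays sick would implicate intermediates or expression burden. Retest a few large colonies for production too, as they may be escape mutants.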